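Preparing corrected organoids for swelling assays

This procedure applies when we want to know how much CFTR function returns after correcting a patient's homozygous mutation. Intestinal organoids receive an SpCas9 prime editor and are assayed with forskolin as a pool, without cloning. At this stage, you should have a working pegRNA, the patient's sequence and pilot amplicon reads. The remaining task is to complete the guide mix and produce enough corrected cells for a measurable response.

1. Search the corrected sequence for 20-base nicking targets beside both NGG and NAG, opposite the pegRNA protospacer strand. SpCas9 can nick usefully at the weaker NAG, which routine searches miss.
2. Order first those whose PAM is created or whose protospacer is changed by correction, ideally within ten bases of the PAM, at any nick distance. These PE3b guides largely wait for editing, limiting indels that would destroy repairable alleles.
3. Add NGG guides 40–100 bases away only as reserves. They also nick uncorrected DNA, risking double-strand breaks.
4. Sequence replicates against untreated and pegRNA-only organoids. Experience with NAG is scant, and inactivity can pass for cleanliness.
5. Calculate correction as (treated − baseline)/(1 − baseline) from correct, indel-free read fractions, so damaged alleles earn no credit.
6. Choose the highest correction-to-indel ratio among guides that outperform the pegRNA alone within your preset indel limit. Otherwise omit the nick, since it adds only risk.
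7. Report swelling beside correction and indels, because poor rescue may reflect poor editing.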